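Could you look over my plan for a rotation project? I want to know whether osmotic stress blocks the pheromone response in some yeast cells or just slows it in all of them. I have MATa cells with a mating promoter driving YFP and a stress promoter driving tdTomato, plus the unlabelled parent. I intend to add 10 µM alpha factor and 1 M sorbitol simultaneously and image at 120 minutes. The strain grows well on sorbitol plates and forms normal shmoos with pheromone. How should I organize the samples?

What stands out is that you have tested sorbitol and pheromone only separately. Together they can kill around a third of the cells within two hours. Dead cells stop making YFP and can fluoresce red, which would look just like the blocked subpopulation you are seeking. With 0.75 M KCl, expect losses nearer one in twenty, even though it is the stronger osmotic shock.

1. Switch to KCl. Make normal-strength synthetic complete medium with 1.5 M KCl (1.12 g per 10 mL) and 20 µM alpha factor. Combine it with an equal volume of log-phase culture. For a milder shock, aim for 0.5 M final KCl.
2. Run a pilot with no treatment, pheromone alone, KCl alone and both.
3. Stain samples with 0.01% methylene blue before treatment, at two hours and at your last time point. Score several hundred cells per condition and divide blue cells by the total. If death in the combination is far above several percent at two hours, use the single treatments to decide which dose to reduce.
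4. Remove dead cells from the image analysis by a viability criterion that uses neither YFP nor tdTomato, and report how many you removed.
5. Put the unlabelled parent through the same treatments. Any red signal there is not tdTomato.
6. Image repeatedly for about three hours. Salt can delay mating induction by roughly half an hour and lower its maximum modestly, so one snapshot cannot separate slowing from blocking. Your fluorescent proteins may have their own timing.

At 0.5 M KCl, unbudded cells should respond late but fairly uniformly. If a silent or red-only group appears, check first whether it is alive. Should you want sorbitol as a non-ionic control, analyze only its survivors.

The death estimates come mainly from one strain background and the mechanism is unknown, so let your pilot decide.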